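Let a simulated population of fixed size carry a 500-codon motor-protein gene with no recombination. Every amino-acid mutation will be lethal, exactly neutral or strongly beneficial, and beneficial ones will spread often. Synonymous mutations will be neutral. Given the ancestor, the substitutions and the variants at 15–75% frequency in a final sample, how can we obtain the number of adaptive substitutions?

Lethal mutations vanish and strongly beneficial ones pass quickly, so intermediate-frequency variants are mostly neutral. Their amino-acid to synonymous ratio, R = PA/(PS + 1), therefore estimates the neutral ratio. Multiplying by synonymous substitutions, kS, predicts neutral amino-acid substitutions. Subtracting from all amino-acid substitutions, kA, leaves kA − kS × R adaptive ones.

In linked simulations with many weakly harmful mutations, sweeps fix harmful passengers and inflate this remainder, which justifies including unfixed variants above 75%. This model has no weakly harmful mutations to carry. Use the formula with the usual 15–75% window.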